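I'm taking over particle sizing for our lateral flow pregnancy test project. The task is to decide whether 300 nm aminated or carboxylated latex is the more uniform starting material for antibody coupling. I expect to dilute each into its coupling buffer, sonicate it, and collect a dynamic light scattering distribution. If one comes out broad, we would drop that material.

With only sonicated samples, I couldn't distinguish poor latex from latex spoiled by my preparation. Magsphere's roughly 50 nm aminated polystyrene aggregates when cup-horn sonicated in RPMI 1640 with 5% fetal bovine serum, though vortexing leaves it mainly single. That is no proof about larger beads in coupling buffer, but the same behavior here would make me discard good material. Simply skipping sonication could leave storage clumps behind.

So I'll divide each fresh dilution between the vortex mixer and the sonicator and read both portions right away, with buffer blanks for both treatments. My target is one dominant peak around 300 nm and a polydispersity index, the breadth of the distribution, of roughly 0.2 at most.

Vortexing wins if it meets that target and sonication adds nothing or makes things worse. Sonication wins if it clears clumps. If neither works, I'll look into the stock, buffer and concentration. I'll confirm single beads by electron microscopy and remeasure after the length of a coupling reaction. Then I will judge each latex on its own gentlest successful preparation.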